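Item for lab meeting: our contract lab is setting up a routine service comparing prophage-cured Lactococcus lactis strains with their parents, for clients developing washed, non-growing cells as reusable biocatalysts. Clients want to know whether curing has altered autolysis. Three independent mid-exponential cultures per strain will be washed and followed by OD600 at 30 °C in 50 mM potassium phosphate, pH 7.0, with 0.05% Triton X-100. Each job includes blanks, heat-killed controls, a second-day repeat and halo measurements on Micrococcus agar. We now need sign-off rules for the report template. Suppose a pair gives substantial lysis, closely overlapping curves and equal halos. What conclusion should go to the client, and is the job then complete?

The fall in OD600 registers the loss of light scattering as cells break down. Substantial lysis shows that the assay worked, blanks cover the buffer, and heat-killed controls largely exclude settling or nonenzymatic clearing. Independent cultures and a second-day repeat make an accidental match unlikely, provided the curves overlap during their decline as well as at the plateau.

The remaining question is whether strains that differ in autolysis could still give matching curves. Lysis depends both on the wall hydrolases present and on whatever restrains them, including an intact, energized membrane. Triton at 0.05% is above its critical micelle concentration and disrupts that membrane in both strains. It therefore supplies the trigger itself, and the rate mainly reflects hydrolase activity and wall susceptibility once restraint is lost. A prophage could act at precisely the bypassed step, for example through leaky holin expression or induction in a minority of cells. The parent might then lyse faster in ordinary buffer, yet match its cured derivative in detergent, where the host autolysin AcmA is likely to dominate.

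Equal halos do not close this gap. They register hydrolase that diffuses from growing colonies and digests another organism's walls, again largely AcmA, and say little about when a washed lactococcal cell loses its own integrity. Repeating either assay reproduces the same blind spot. That matters here because clients will reuse non-growing cells, presumably without detergent, and will read "autolysis unchanged" as a statement about their stability.

The supported wording is therefore: "No difference was detected in Triton-induced autolysis or in halo-forming hydrolase activity." Signing off at that point carries a real risk of missing the difference clients care about, so the job is not yet complete. The template should require a parallel aliquot of the same washed cultures in detergent-free buffer, followed over the client's intended working period, before any conclusion is issued on spontaneous autolysis.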